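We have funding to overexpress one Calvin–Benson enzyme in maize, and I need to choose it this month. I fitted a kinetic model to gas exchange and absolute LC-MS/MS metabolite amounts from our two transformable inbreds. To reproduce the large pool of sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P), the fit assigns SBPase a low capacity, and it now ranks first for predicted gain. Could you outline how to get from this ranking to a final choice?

Most of the SBP measured in a maize leaf can remain unlabelled while ¹³CO₂ spreads through the rest of the cycle. That material is either inactive SBP or something analytically identical, and no calibration standard tells it from the working pool. Your model may therefore be slowing SBPase to explain a substrate concentration that is several times too high. Settle this before ordering constructs.

1. Refit now with the SBP observation and all ratios containing it withheld. If SBPase loses its lead or becomes poorly constrained, the ranking depends on an unvalidated input.
2. Measure the working pool in both inbreds, since a factor from other material may not transfer. Keep leaves at their usual light and temperature, switch to humidified air with an ambient concentration of ¹³CO₂, and freeze-clamp under unbroken illumination from ten seconds through one hour. Harvest unfed controls as well.
3. Quantify each intermediate's full set of isotopologues, corrected for natural ¹³C. Its enrichment is Σ(i × mᵢ)/n, for n carbons and a fraction mᵢ bearing i labels.
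4. Keep the existing input if SBP plateaus with its neighbours. Troubleshoot gas flow and assimilation if all are low. If SBP stays low while S7P labels strongly, multiply each of their amounts by its own plateau value of 1 − m₀. Each multiplier should roughly equal that compound's enrichment divided by that of well-labelled intermediates.
5. Fit again using those active amounts. Report the original and corrected SBP:S7P, and compare all three rankings. The correction is reasoned from full turnover of one pool and none of the other, so vary it to see whether the winner changes.

Favour a target that ranks well both after correction and with SBP withheld. That could still be SBPase, but its control over flux remains a prediction until you see how assimilation responds in plants with altered activity.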